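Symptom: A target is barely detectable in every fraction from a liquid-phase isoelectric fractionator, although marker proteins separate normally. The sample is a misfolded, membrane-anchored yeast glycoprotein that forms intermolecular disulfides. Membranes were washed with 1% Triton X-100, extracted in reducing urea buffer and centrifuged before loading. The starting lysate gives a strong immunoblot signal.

Start again with fresh membranes and keep detergent out of every wash. Triton can turn these aggregates into larger ones that resist focusing buffer, so they pellet before reaching the instrument. Mix the membranes directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Clarify at 16,000 × g for 45 minutes at 20°C. Because few proteins have been examined, confirm the cause by blotting equal proportions of supernatant and pellet from washed and unwashed aliquots, boiling the pellets in SDS with DTT.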